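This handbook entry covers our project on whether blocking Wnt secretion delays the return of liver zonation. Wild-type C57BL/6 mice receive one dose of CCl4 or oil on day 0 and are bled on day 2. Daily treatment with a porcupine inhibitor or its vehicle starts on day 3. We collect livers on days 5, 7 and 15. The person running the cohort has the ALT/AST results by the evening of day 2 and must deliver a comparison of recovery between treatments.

1. Randomize the CCl4-treated mice to inhibitor or vehicle within blocks of similar day 2 ALT. This matters most because recovery can be compared only from a similar starting injury. Allocate the oil-treated mice randomly too.

2. Keep the standard schedule. Unequal injury becomes a concern when Wnt secretion is lost before dosing, as in endothelial Wls knockouts, which can show no detectable damage despite retaining Cyp2e1-positive cells. Our mice are wild type and receive no inhibitor until day 3, when CCl4 activation is over and the lesion has formed. The drug cannot have prevented that lesion, so no separate susceptibility pilot is needed.

3. Carry both oil groups through to every collection. Blocking Wnt secretion can shift zonation in an undamaged liver, and these animals supply the baseline for each treatment.

4. Sample the same lobe each time, and process all groups together. This keeps differences in fixation and staining from looking like drug effects.

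5. Examine routine histology and F4/80 on day 5 to document the lesion and its macrophage infiltrate. Treatment has begun by then, so use the day 2 enzymes as the record of starting injury.

6. Stain for glutamine synthetase, Cyp2e1 and E-cadherin at all three collections. Measure each domain around several central veins on coded slides, and average within each mouse, because the animal is the experimental unit.

7. Give the later collections the most weight. Perivenous E-cadherin is expected through day 5 of normal repair, while vehicle-treated mice should be close to their baseline by day 7. Only persistent spread indicates a defect.

8. Compare inhibitor with vehicle at each time, showing the oil baselines alongside. Report a lasting difference as an effect on the restoration of zonation, since the groups began with comparable damage. Do not assign it to a particular Wnt source, because the inhibitor acts on many cell types.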